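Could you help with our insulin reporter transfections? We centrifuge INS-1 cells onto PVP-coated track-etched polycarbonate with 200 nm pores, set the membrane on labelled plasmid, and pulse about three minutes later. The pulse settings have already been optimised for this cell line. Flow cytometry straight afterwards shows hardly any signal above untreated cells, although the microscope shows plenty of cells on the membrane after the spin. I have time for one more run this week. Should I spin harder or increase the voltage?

Change the surface first. Spinning brings cells to the pores, but sealing probably requires rapid adhesion, which PVP supports poorly. Bare or fibronectin-coated polycarbonate is unlikely to rescue delivery within three minutes.

Have about 12 nm of alumina applied by atomic layer deposition at 90 °C. Run coated and current membranes together, keeping your pulses and delay identical, and measure labelled plasmid immediately. Expect far more positive cells on alumina. The sealing explanation is inferred, so also watch spare membranes over several hours for spreading or clumping before touching the voltage.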